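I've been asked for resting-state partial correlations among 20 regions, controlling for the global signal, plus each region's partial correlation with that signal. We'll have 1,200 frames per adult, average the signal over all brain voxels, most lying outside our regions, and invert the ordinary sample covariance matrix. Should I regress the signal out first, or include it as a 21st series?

Including a nuisance as another variable can disappoint when the estimator shrinks its coefficients. That possibly explains why a global node leaves motion dependence untouched in sparse graphical lasso networks, while prior regression reduces it.

But shrinkage requires a penalty, and plain inversion has none. Frames are plentiful, and the global signal isn't just a combination of my regions, so the matrix should be invertible. Conditioning on the signal and regressing it out then give algebraically identical partial correlations between regions.

I'll include it as the 21st series. One inversion supplies both the regional values and the region-to-global values that I was asked for.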